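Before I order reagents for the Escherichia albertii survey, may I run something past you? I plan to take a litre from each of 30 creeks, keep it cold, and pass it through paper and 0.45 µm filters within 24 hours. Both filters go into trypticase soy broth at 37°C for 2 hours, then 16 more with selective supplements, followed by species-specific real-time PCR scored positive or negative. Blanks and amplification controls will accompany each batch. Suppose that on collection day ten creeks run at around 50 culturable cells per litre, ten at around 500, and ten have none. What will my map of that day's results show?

Let me follow the cells through. A litre from the lower-count creeks holds about 50, so the chance of collecting none is negligible. Some will stick to sediment caught on the paper, but you are culturing both filters, so those are kept. Even if cold storage and handling cost you 80%, about ten would remain, and the two hours without supplements help stressed cells recover.

Is that enough for PCR? Allowing a doubling every 40 minutes or so, 16 hours gives roughly 24 doublings, turning ten cells into around a hundred million. Competing flora could cut that a hundredfold and still leave a detectable signal. The creeks with 500 start only about three doublings ahead, which makes no difference to a yes-or-no score. In creeks with no culturable cells nothing will multiply, and stray DNA diluted into the broth is unlikely to register.

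Your map should show about 20 positive creeks and ten negative ones, with the 50 and 500 cells per litre creeks looking identical.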